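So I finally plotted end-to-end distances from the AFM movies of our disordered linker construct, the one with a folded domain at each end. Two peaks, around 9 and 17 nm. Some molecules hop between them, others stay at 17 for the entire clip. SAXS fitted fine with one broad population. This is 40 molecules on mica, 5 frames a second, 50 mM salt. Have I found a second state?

Possibly, but my first bet is that mica is creating or stabilising the 17 nm population. Molecules that never leave it may have both domains pinned. The hoppers are better candidates, although a domain sticking and releasing looks much the same. SAXS cannot settle this, since two exchanging populations can fit as one broad ensemble.

Start with the movies you have. Track each domain separately and check whether molecules keep their 17 nm spacing while translating and rotating. That would support a real state, whereas repeated returns to one spot suggest pinning. Plot the hoppers alone, weight molecules equally and bootstrap by molecule, because a few long clips can make a peak. Check domain heights too, to exclude mispaired neighbours.

Next, change the adhesion. Compare 50 and 150 mM KCl, then try a second surface, such as dilute APTES mica, at your original salt, since salt also affects the linker. Aim for about 100 molecules per condition over three discs. Include gentler tapping and 10 frames per second to see whether the tip drives the hopping.

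If peak positions and dwell times in seconds survive the surface and scanning changes, you have a good case. Single-molecule FRET is the best solution check, with dyes placed within the linker, since 9 and 17 nm both give little transfer.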